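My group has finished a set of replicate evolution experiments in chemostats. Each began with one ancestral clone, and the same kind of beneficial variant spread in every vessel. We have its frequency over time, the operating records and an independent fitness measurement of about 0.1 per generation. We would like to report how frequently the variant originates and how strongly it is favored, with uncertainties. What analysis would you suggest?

Your choice of model will mainly affect the origination rate. At this fitness advantage, expect a conventional Wright–Fisher analysis to get selection right and put the rate three- to fivefold too high, with the truth outside its 95% credible region. Matching effective population size will not rescue it, and the fit will look good because the rate compensates for mistimed dynamics. I would proceed this way.

1. Write a chemostat simulator for the ancestor, your variant and competing beneficial lineages. Growth is gᵢ = rᵢS/(S + k), where rᵢ is the maximum rate, S the nutrient level and k the half-saturation constant. Densities obey dxᵢ/dt = xᵢ(gᵢ − D) at dilution rate D. Nutrient obeys dS/dt = D(S₀ − S) − Σxᵢgᵢ/Y for feed level S₀ and yield Y. Selection is s = ln(2) × (r_variant/r_ancestor − 1).

2. Advance it from the inoculum in brief steps with Poisson-distributed divisions, washouts and mutations. Express time in generations of ln(2)/D, using your experiment's zero.

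3. Use 10,000–100,000 runs spanning broad log-uniform priors to train a neural posterior estimator, ideally a spline flow. Check that newly simulated training sets reproduce its answers.

4. Estimate parameters replicate by replicate. Restrict the data to the opening sweep wherever late nonmonotonic behavior harms the early fit, and test alternative rates and effects for the competitors.

5. Give both models simulated chemostat data whose parameters you know and which resemble yours. Measure how far each rate is inflated and how often the intervals cover it.

6. Present the chemostat result, or scale down the Wright–Fisher rate by that inflation. If you can do neither, use a quarter of its estimate, a fifth of its lower limit and a third of its upper limit, explicitly as an approximation.

That fallback has been checked under few conditions, so step 5 is much safer. Even the chemostat rate awaits confirmation by direct measurement, and your fitness assay tests only s.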